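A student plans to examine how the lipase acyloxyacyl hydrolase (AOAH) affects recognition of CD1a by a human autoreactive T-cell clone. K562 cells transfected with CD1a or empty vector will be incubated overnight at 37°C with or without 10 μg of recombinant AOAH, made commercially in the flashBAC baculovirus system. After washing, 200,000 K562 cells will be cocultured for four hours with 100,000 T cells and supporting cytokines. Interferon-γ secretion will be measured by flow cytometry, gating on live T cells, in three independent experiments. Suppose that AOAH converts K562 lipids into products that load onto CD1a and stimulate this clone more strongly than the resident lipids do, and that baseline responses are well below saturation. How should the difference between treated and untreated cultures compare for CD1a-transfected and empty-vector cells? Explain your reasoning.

Start with the lipids AOAH releases overnight. Some will stay in membranes or the medium, and some, on your assumption, will load onto CD1a. Washing removes free enzyme and lipid, but lipid held in the CD1a groove should largely carry through into a four-hour coculture. Empty-vector cells make the same products but cannot present them to this clone. With the baseline below saturation, stronger recognition can then become more interferon-γ, detected on live T cells by secretion capture.

You might wonder whether a contaminant in the enzyme preparation could supply the signal. A general stimulant would have to survive washing, activate a clone within four hours, and somehow spare the empty-vector cultures to mimic this pattern. A contaminating lipase could act through CD1a, but it would need to rival the activity of 10 μg of purified AOAH, which is unlikely. Catalytically inactive AOAH prepared the same way would tighten the attribution without changing the prediction.

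You should therefore see a clear treated-minus-untreated increase with CD1a-transfected cells, on top of their existing autoreactive baseline, and little or no increase with empty-vector cells, which should remain near background. That difference between the two increments is the CD1a-dependent effect of treatment.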